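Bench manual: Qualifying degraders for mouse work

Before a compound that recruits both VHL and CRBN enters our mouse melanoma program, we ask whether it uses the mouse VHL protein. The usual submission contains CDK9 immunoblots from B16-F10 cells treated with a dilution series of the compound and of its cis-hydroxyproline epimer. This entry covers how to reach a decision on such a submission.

1. Request degradation time courses and dose responses for the original compound in Vhl-knockout and matched wild-type cells. Slower or less potent degradation after knockout reveals VHL's input without altering the chemistry.
2. Never dismiss VHL because the epimer performs equally well or better. Flipping one stereocenter can increase accumulation, so CRBN alone makes up the difference.
3. For each compound, divide its live-cell CRBN engagement IC50 by its lysed-cell IC50. When lysed values agree, the smaller quotient suggests higher exposure. Measure this in your own cells, because the effect has little precedent and its direction may vary.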